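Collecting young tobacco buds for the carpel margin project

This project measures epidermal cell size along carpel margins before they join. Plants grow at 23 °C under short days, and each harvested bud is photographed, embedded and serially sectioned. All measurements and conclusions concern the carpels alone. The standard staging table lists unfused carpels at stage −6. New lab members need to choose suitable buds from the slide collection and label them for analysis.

Select buds by their unfused carpels, as the table describes. That feature misleads when it is used to predict anther anatomy, because carpels close slowly and remain open after the inner tapetum appears. Here the organ being scored is the organ being studied, so the ordinary selection is sound.

1. Shortlist buds whose photographs show separate carpel tips. This directly identifies the condition that the project requires.
2. Look through the sections and confirm that the margins to be measured have distinct epidermises. Surface views cannot reliably distinguish touching from fusion.
3. Choose a section that passes squarely through the margin, since oblique cuts distort cell dimensions.
4. Measure the cells against a calibrated scale and record the bud's identity. Cells from one bud are not independent replicates.
5. Label the slide "stage −6, carpels unfused" so that readers know the criterion used.

Keep a qualifying bud whether or not its anthers show a tapetum. Their condition does not change whether the carpel margins have joined, and no calibration between organs is needed.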